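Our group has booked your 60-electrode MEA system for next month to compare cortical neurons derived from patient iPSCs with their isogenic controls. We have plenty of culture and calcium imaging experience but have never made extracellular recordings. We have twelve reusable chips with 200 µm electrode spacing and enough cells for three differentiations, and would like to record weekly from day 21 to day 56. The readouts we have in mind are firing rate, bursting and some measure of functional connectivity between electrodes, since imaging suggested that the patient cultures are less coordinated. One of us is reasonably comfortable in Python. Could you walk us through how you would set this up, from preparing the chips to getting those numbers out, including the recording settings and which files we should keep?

I'd give each differentiation four chips, two per genotype, plated and recorded side by side. Differentiation is your real replicate, so expect to detect only large effects. Practise on a spare culture first, and plate three weeks before the booking, checking that it covers all six recordings.

Clean chips in 1% Tergazyme, rinse thoroughly, sterilise as the manufacturer recommends and plasma treat if possible. Coat with 0.1% PEI in borate buffer for an hour, rinse four times, dry and add 20 µg/ml laminin. Seed 50,000 to 80,000 neurons in a small droplet, ideally with the same astrocytes for both genotypes, and add medium after an hour. Never touch the electrodes. Use membrane lids and change half the medium (BrainPhys works well) two or three times weekly.

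Record at 37 °C with CO2, always a day after feeding, allowing ten minutes to settle and ten to fifteen for data. Acquire broadband at 20 to 25 kHz. Noise should be around 2 to 5 µV RMS. If it's higher, check the reference and clean the contact pads. Finish the last session with 1 µM TTX to confirm the spikes are neuronal.

In SpikeInterface, filter at 300 to 3,000 Hz and detect negative peaks at five times the MAD-based noise estimate, without sorting. Report firing rate and the number of active electrodes (above five spikes per minute). Start by defining bursts as at least five spikes with gaps under 100 ms, and network bursts as recruiting a quarter of active electrodes, then check against rasters. For connectivity, use Elephant's spike time tiling coefficient with a 50 ms window, since it is relatively insensitive to rate, and compare against time-shifted trains.

Keep the raw files (about 2 GB per ten minutes), HDF5 exports, spike times, electrode map, code and culture log. Photograph each chip weekly too, because clumping or poor coverage can masquerade as reduced coordination.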